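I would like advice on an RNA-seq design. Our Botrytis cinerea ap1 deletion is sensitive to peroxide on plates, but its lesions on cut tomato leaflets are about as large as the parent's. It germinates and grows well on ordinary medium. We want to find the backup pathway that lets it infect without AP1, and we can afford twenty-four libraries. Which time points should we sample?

The standard move is to accept the normal lesions and sequence for compensation, but there may be no backup to find. Cut tomato leaves can conceal detoxification defects, and ap1 can be attenuated on most hosts. Establish the phenotype before choosing time points.

Inoculate the parent and independent transformants side by side on tomato and on intact bean, Nicotiana benthamiana and Arabidopsis plants. Use ungerminated spores, three runs and five plants per host. At 48–60 hours, score lesion frequency and droplet-corrected area relative to the parent for that host and run. Test strain × host in a model containing both main effects, run and plant.

Then ask whether RBOHD activation-impaired Arabidopsis helps mutants more than the parent: divide their mutant/parent ratio there by the ratio on normal plants, and look for a confidence interval above one. Include sod1, since ap1 alone may have no Arabidopsis defect to rescue.

Spend your libraries comparing a host that exposes the defect with one that does not. Evidence on why tomato differs is sparse, so test attached against detached tomato before interpreting expression differences as species effects.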